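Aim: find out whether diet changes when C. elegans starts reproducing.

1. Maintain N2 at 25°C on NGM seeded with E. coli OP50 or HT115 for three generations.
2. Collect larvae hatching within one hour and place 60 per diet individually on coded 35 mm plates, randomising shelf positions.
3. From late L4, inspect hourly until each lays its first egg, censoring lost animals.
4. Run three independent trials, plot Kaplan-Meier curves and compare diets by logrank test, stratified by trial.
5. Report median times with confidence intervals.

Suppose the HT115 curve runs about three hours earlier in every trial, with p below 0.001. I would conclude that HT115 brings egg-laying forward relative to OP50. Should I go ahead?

We can first set the three-hour difference beside the timing uncertainty. At 25°C, N2 takes roughly two days from hatching to its first egg, so the shift is around six percent. The hatch window places each start within half an hour of its midpoint, and hourly inspection records laying about half an hour late on average. Both effects are smaller than the gap and apply to both diets. Hourly scoring creates ties, but the logrank test can accommodate them.

Could we miss the start in the faster group? Late L4 precedes laying by roughly eight hours or more, so a three-hour lead leaves room. Could food run out? One larva eats perhaps a few million bacteria, while an ordinary lawn holds roughly hundreds of millions or more, so depletion is unlikely. An egg might be overlooked in a thicker lawn, but further eggs soon follow, making a consistent three-hour detection delay improbable.

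Temperature deserves attention because a sustained difference of roughly one degree could shift development by this much. However, shelf positions are randomised, and coded plates inspected on the same schedule should cool similarly on the bench. The same gap in three independent trials is hard to attribute to a warm corner. Losses would also have to be numerous and strongly selective to move a curve of 60 animals that far.

Three generations on each food reduce carryover from the previous diet, and timing from hatching removes differences in how long mothers retain embryos. HT115 might act through faster overall development or partly through maternal nutrition, but either would still bring laying forward, and the conclusion claims no particular mechanism.

The risk that the procedure created this difference looks small. I am confident you can go ahead and conclude that, under these conditions, worms maintained on HT115 begin laying about three hours earlier than those on OP50.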